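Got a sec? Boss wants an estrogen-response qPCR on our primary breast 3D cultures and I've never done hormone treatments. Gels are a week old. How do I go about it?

I'd compare 10 nM estradiol with matched ethanol vehicle (0.1% or less), using triplicate gels per donor. Start soon, since ER fades in culture.

- Switch for 48 hours to phenol red-free medium without estradiol or pituitary extract, charcoal-stripping any serum. Reduce EGF if tolerated.
- Dilute a 10 mM ethanol stock freshly and treat for 24 hours, adding 6 hour and day seven harvests if gels allow.
- Include estradiol plus 1 µM fulvestrant to confirm ER dependence.
- Lyse gels directly in TRIzol, clean up on a column and DNase-treat.
- Measure GREB1, PGR, TFF1, AREG, H19 and ESR1 against RPLP0 and TBP.

Expect modest, donor-dependent induction. PGR usually rises, but the responding genes vary between labs, so check the whole panel in your cultures before rejecting one on flat PGR and TFF1. Run hormone-starved MCF7 cells as a positive control and fix one gel for ER staining, so a flat result is interpretable.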